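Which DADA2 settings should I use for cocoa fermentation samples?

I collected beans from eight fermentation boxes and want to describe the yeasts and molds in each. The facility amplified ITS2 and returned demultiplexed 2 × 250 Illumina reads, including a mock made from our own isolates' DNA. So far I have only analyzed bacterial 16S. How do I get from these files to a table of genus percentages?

The most useful change is to quality-trim each read individually before DADA2 filters it.

ITS2 varies in length, so the usual advice is to drop the fixed truncation used for 16S. That leaves reads nearly untrimmed. In certain fungi, including the yeast Meyerozyma, forward-read quality can crash partway along. These reads get rejected or fail to merge, so a major fermenter could be missing from a perfectly plausible table. Raising maxEE is unlikely to help, because the faulty ends still obstruct merging.

1. Strip primers and read-through. View forward and reverse quality for each box, watching for sudden drops or spreading quartiles. Rare taxa may give no warning.
2. Put all samples through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. It cuts where the mean quality of five bases first dips below 20. Use only the paired outputs.
3. Run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from the result, denoise, merge and assign taxonomy.
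4. Work out what fraction of each box's raw pairs merged, and investigate unusually low values.
5. Process everything again without Trimmomatic. For each genus and box, calculate log2(trimmed proportion / untrimmed proportion), listing newly detected genera separately. Look at counts too, because restoring one yeast lowers every other percentage.
6. Compare the results with your mock and any plates. A mock mixed by DNA mass will agree only roughly, as genome sizes and ITS copy numbers vary.

Watch for long amplicons dropping out. The two trimmed lengths must total at least the amplicon length plus 12 bases. If they fall short, try gentler trimming, concatenation or forward reads alone.

Nobody has confirmed why the crash happens or how many fungi it affects, and these settings may not be the best for cocoa, so take the mock check seriously.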